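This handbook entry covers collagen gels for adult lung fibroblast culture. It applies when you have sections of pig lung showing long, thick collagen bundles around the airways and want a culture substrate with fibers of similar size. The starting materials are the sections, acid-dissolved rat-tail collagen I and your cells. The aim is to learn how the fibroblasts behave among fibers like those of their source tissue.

1. Stain the sections with Picrosirius red and measure fiber width and length by confocal microscopy. These values define your target.

2. Select 8 kDa polyethylene glycol (PEG) at 100% fractional volume occupancy (FVO). This choice matters most. Such heavy crowding lengthens and thickens fibers beyond what gelation at 4 °C achieves. At equal FVO, 35–300 kDa gives intermediate fibers and 1000 kDa gives short ones, possibly owing to viscosity. Omitting PEG gives the finest mesh.

3. Calculate the final mg/mL as FVO × M/(2.52 × R³), using FVO = 1, molar mass M in g/mol and hydrodynamic radius R in nm. With R = 2.5, you need roughly 200 mg/mL. Try neighboring concentrations too, because small radius errors shift the answer considerably.

4. Make the PEG stock in PBS at twice that concentration, since mixing halves it.

5. Neutralize collagen to pH 7.5 at 2.25 mg/mL and combine it 1:1 with the stock, giving about 1.1 mg/mL. For denser gels, begin at double your target and recheck the fibers. Add any cells to be embedded now, while the mixture is liquid.

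6. Cast and leave for one hour at 37 °C to gel. Wash twice with PBS to clear soluble PEG, then add medium and seed.

7. Cast a control with 400 Da PEG at matched osmotic pressure. It crowds little, so its fibers stay fine.

8. Image by confocal reflectance and use one ridge-detection analysis for gel and lung, so the values are comparable. Field edges truncate long fibers, and resolution limits small widths. If fibers are oversized, move to larger PEG at the same FVO.

9. Measure stiffness by atomic force microscopy. Expect bundled gels to be roughly fivefold stiffer, so cell responses cannot be assigned to architecture alone.

10. Validate your own preparation, because this guidance rests on a single laboratory's rat-tail system. Do not extend it to low occupancy or other crowders, and assess density and alignment separately.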